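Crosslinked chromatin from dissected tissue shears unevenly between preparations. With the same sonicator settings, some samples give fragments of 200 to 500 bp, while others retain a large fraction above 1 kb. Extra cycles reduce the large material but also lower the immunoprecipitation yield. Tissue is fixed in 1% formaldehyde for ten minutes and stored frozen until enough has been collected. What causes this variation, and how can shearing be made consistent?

The likeliest cause is uneven fixation. Formaldehyde penetrates large pieces slowly, and handling delays lengthen the real fixation time. Extra sonication then damages epitopes in the chromatin that has already sheared.

- Standardize fixation by mincing to about 1 mm and using fresh methanol-free formaldehyde at a constant temperature and volume. Quench promptly with 125 mM glycine, wash cold, drain, snap-freeze and keep at minus 80 °C without thawing.
- Incomplete lysis is the next suspect, because clumps shield chromatin. Dounce, filter and check for free nuclei under a microscope before sonicating.
- Variable loading also matters. Keep tissue mass, volume, tube type and bath temperature constant, starting around 20 to 30 mg per 300 µl. More SDS, up to 1%, helps shearing, but dilute it to 0.1% for immunoprecipitation.

To tell these apart, isolate clean nuclei from a good and a bad batch, match their concentrations, and sample after 5, 10, 15 and 20 cycles. If the difference disappears, lysis or loading was responsible. If it persists, suspect fixation. Reverse the crosslinks and treat with RNase and proteinase K before sizing, since residual crosslinks mimic large fragments.

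For stubborn stored samples, use MNase followed by brief sonication. For future collections, consider freezing tissue unfixed, then pulverizing and fixing everything together.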